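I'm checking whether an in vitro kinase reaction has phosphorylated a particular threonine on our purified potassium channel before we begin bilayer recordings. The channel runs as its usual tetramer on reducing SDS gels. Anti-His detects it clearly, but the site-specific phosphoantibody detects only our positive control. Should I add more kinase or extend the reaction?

First dissociate an aliquot and blot it again. An SDS-resistant tetramer can conceal a phosphosite while its tag stays visible, although how often this happens is unknown. Incubate portions in reducing 2× SDS loading buffer, initially trying 5, 15, 30 and 60 minutes at 95°C. If the channel aggregates, go cooler and longer. Using anti-His, choose the mildest treatment that replaces nearly all tetramer with monomer. Probe those monomers for phosphothreonine with your site-specific antibody, beside intact tetramer and your control. Change the reaction only if they remain negative while the control stains.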